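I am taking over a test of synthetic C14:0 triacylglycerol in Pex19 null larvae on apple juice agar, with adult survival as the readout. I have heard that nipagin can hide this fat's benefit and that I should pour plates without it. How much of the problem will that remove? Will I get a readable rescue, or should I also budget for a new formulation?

I can expect a readable rescue. For this fat, mutant and agar, omitting nipagin turns an apparent failure into a survival benefit. Why it does so is unsettled, but the remedy works without my knowing.

That does not promise normal survival. Coconut oil takes these mutants from roughly one in five to roughly one in two, which gives me a sense of scale, though no guaranteed figure for my fat. Nor can I assume that omission removes all harm from the preparation, since the synthetic fats slightly lower healthy flies' survival on standard plates.

To see the size of my own rescue, I will compare 5% fat in yeast paste against plain paste, both on fresh nipagin-free agar, with five plates of 25 first instars each. Omission alone should leave the baseline low. I will add a coconut oil group, feed healthy larvae all three diets and log microbial growth. The oil only confirms that rescue is possible, as it works with nipagin too.

I will change the agar and keep the formulation I have.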